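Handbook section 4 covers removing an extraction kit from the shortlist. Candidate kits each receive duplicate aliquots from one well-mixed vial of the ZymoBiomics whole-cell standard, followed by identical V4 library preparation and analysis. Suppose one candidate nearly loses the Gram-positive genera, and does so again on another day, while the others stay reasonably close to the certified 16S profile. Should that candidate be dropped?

The other kits recover the community from the same vial, so this mismatch follows the kit. A mock is set aside when every kit severely distorts it alike, as happens with excess *Bacillus* in one or more lots of ATCC MSA2002. Nothing of that sort is present here, and the ordinary reading holds.

1. Confirm that the candidate was run according to its instructions, because a wrong bead-beater setting would make the comparison unfair.
2. Divide each genus's observed share by its certified 16S share. Using the 16S figures accounts for gene copy number.
3. Set the ratios beside those of the other kits. Gram-positive genera generally run somewhat low in this standard, so the evidence is the much deeper loss with one candidate.
4. Record both duplicates and the repeat day, because their agreement makes a single spoiled tube an implausible explanation.
5. Remove the candidate from the shortlist, since it repeatedly loses organisms that its competitors recover.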